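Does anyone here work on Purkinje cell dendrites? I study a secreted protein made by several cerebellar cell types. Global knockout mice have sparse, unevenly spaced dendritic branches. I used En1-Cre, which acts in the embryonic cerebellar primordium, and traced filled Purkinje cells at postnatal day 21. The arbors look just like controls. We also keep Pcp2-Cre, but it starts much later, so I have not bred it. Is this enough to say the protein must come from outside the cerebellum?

That claim would treat "Cre was present early" as if it meant "the gene was gone." Recombination depends on the particular driver and allele together, and spared cells may release enough protein to support nearby arbors. A later driver can uncover a phenotype that an early one misses, so your Pcp2-Cre mice are worth breeding. Here is how I would proceed.

1. Look at the gene itself while dendrites are growing. Use an in situ probe within the floxed exon, or quantify deletion in sorted cells, covering Purkinje cells and the other local producers. A Cre reporter cannot stand in for this. If p is the fraction of alleles removed, the fraction of null cells is at least max(0, 2p − 1) and at most p. An impressive-sounding 85% leaves 15–30% of cells with an intact copy.

2. Make the Pcp2-Cre cross, verify its deletion too, and include Cre-only controls. It tests Purkinje cells specifically, so a negative result would leave the other cerebellar sources open. Consider flox/null mice if loss is partial.

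3. Score what the global knockout changes, including branch angles and spacing normalized to arbor size. Examine several ages and focus on branches added after Cre becomes active, since the earliest ones may be spared. Report the fraction of mice affected.

4. If the results conflict, compare efficiency and expression domains before interpreting them. These two drivers cover very different sets of cells.

5. For now, say: "Dendritic branching showed no detectable defect in En1-Cre; flox/flox mice at P21. Deletion may be incomplete, so this does not rule out a cerebellar requirement."

Labs have had mixed results with this, and step 1 is how you find out whether it affects you. If loss proves timely and nearly complete, ideally with drivers agreeing, you can call the local supply dispensable for those traits and ages. Compensation by a paralog or another tissue would then be a question for combined deletions.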